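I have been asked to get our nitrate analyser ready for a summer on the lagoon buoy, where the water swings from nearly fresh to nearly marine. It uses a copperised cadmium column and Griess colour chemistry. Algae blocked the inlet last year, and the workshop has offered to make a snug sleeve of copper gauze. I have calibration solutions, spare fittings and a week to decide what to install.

Ordinarily I would fit the sleeve, run standards through it and call it done, but clean solutions could pass while lagoon samples read 20–90% low. The lagoon supplies thiols as well as chloride, and together they apparently keep dissolved copper as Cu(I). That is thought to break down the diazonium intermediate, leaving less dye.

Doesn't the column contain copper already? Yes, but the cadmium corrodes first, so that coating should remain metal. It tells me nothing about gauze leaching upstream. Spiking with copper sulfate would not help either, since this chemistry tolerates Cu(II) to around millimolar levels.

So I will order 0.45 µm polyethersulfone filters with a plastic holder and guard, and work out the replacement interval at the buoy.

If we still want the sleeve, I need freshly collected lagoon water spanning the tide. I will split each batch between sleeved and plastic inlets, match the real standing time, and judge 100 × (sleeved/plastic − 1) against the spread of repeats. A looser sleeve would need the same test, as no safe gap is known.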